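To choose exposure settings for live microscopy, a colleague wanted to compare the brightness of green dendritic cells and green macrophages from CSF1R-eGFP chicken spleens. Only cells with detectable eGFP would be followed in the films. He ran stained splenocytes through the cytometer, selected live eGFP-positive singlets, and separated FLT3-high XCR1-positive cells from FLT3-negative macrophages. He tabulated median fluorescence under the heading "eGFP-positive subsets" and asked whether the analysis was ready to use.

His analysis is suitable as it stands. Starting with eGFP causes trouble when the goal is total conventional dendritic cells, since roughly a fifth of those in the spleen show little or no reporter despite equal surface CSF1R. A total requires gating FLT3 against XCR1 on all live singlets. Here, however, only green cells will be filmed, and his table is labelled accordingly. The reporter gate selects exactly the population he wants to describe. He should keep it, compare the two medians and go on to set up the microscope.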